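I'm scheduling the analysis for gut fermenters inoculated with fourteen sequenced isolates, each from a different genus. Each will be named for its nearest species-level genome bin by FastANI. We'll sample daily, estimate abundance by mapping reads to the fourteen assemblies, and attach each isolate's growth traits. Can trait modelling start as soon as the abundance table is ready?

Attaching isolate data to community data raises the question of whether both sides identify organisms in the same way. Separate classifiers can file one organism under different names. A marker profiler such as MetaPhlAn, for instance, can report an isolate outside its nearest whole-genome bin, so that its traits get paired with a false zero or the wrong abundance.

Your abundances, though, come from mapping to the isolates' own assemblies. Each number already belongs to a known genome, and the FastANI name is just a caption.

So yes, go straight on. Normalise the counts for genome length and sequencing depth as usual, join the traits by isolate identifier, and fit your models.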